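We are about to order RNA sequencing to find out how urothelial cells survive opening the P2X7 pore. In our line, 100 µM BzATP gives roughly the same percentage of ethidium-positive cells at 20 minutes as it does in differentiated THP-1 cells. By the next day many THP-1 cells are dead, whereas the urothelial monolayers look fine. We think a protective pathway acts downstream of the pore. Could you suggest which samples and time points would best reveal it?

Most people would start by sequencing both lines before and after stimulation and searching for survival genes. That assumes both open the same pore. Ethidium is small, however, and can stain just as many cells through a more restricted route. Your cells may have no large pore to survive, so settle that first.

1. Compare ethidium with the larger TO-PRO-3 in parallel wells of both lines. Treat each with vehicle, BzATP, or BzATP plus a selective P2X7 antagonist. This comparison decides the project's direction.
2. Establish that the receptor responds. BzATP should cause a calcium rise that depends on extracellular calcium and shrinks with the antagonist.
3. Collect images every few seconds for at least 20 minutes, holding pH steady at 37°C. Use 543 nm excitation and about 605 nm emission for ethidium, and 633 and about 661 nm for TO-PRO-3.
4. Threshold each dye at its vehicle mean plus three standard deviations, ignoring shedding cells. Compare positive fractions and times to first uptake, since your endpoint could hide a delay.
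5. Watch for blebs, then measure caspase-3 activation and viability at about 20 hours.

If the urothelial cells admit both dyes in an antagonist-sensitive way and still survive, downstream protection is worth pursuing. Sample both lines, with vehicle controls, between dye entry and the start of THP-1 death.

If neither line admits TO-PRO-3, repair the assay. If only THP-1 cells do, stimulate harder or longer to look for slow entry. Persistent exclusion means ethidium permeability without a detectable large pore in those conditions, although it identifies neither the entry route nor an exact size limit, as the dyes also differ in charge.

In that case, postpone sequencing. Look for truncated receptors by splice-junction PCR and with an antibody that binds outside the C-terminus, and retest differentiated cultures, whose permeability may differ. The link to truncation is only correlational and rests on little evidence, so check whether receptor forms and uptake change together in your cells.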